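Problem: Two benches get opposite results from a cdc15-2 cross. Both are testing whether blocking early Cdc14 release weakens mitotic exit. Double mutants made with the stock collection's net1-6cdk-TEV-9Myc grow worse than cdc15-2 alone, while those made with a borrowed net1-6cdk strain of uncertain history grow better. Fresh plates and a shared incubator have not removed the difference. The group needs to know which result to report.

Most people would first add a NET1-TEV-9Myc control, but normal growth there cannot exclude an effect requiring both tag and mutation. Tagged net1-6cdk reportedly enhances cdc15-2, while the untagged allele suppresses it. Move only the substitutions into your wild type by scarless replacement, sequence the whole gene including its native stop, and repeat the cross. Report that strain's behavior against siblings, at temperatures bracketing the cdc15-2 limit. Evidence for this reversal is thin, so confirm the diagnosis by testing wild-type and mutant Net1, each tagged and untagged.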